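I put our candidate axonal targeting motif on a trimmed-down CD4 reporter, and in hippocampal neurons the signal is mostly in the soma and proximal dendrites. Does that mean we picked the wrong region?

Not necessarily. Signal in the soma and proximal dendrites often means that a reporter is stuck in the ER or overexpressed, so the motif may not have had a fair test. I would consider these causes in order:

1. The fusion is retained in the ER. Trimming CD4 can impair folding, and an insert can expose a retention signal. Look for a nuclear rim and overlap with calnexin or PDI. If you see that, return to the intact CD4 ectodomain and transmembrane segment, and check the insert and junctions for newly introduced dibasic retention signals. Keep the native basic residues just after the transmembrane segment, though. They help seat the helix, and losing them may hold a reporter in the ER despite a working motif. If your trim removed them, test this by restoring them with and without the motif, since ER exit could need both.

2. Total staining is hiding a polarized surface pool. Thin axons look faint beside the soma, and some motifs work through endocytosis from dendrites, leaving plenty of internal signal there. Surface staining will reveal this.

3. Expression is too high or too brief. Excess protein saturates sorting, and axonal accumulation takes time. Try a quarter of the DNA or a synapsin promoter, transfect at 5 to 7 days in vitro, and look 48 to 72 hours later.

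4. The motif lacks its normal context. It may need flanking residues, a particular distance from the membrane, a free C terminus or oligomerization. Try the whole cytoplasmic domain in its native orientation.

The quickest test is to label live neurons for 10 to 15 minutes with an extracellular CD4 antibody, then fix, permeabilize and stain total CD4 in another color. Confirm first that your trimming kept the epitope. Include the reporter alone, which should reach both compartments, and an axonal control such as NgCAM. With a soluble fill and MAP2 staining to identify processes, measure the ratio of axonal to dendritic surface intensity in modestly expressing cells.

If the reporter alone also fails to reach the surface, fix the backbone. If the fusion reaches the surface but is no more axonal than the reporter alone, test larger fragments and mutate the motif in the full-length protein, since it could be necessary without being sufficient.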